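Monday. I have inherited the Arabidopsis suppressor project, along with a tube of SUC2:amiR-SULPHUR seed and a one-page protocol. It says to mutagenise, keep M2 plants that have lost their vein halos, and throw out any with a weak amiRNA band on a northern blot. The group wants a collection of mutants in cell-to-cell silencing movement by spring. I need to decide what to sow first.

A quick run of this protocol would throw away real movement mutants twice. First, phloem delivery through primary plasmodesmata can preserve halos when secondary plasmodesmata are impaired. I'll drive the amiRNA from ATML1, making bleaching depend on the secondary channels between epidermis and mesophyll. Then I'll pick partly regreened blades, preferably with epidermal silencing intact.

Second, a weak band can accompany a movement defect. I'll measure mesophyll amiRNA over epidermal amiRNA and keep plants that fall below the parent. Precedent is slim, so I'll test my hits in both reporters.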